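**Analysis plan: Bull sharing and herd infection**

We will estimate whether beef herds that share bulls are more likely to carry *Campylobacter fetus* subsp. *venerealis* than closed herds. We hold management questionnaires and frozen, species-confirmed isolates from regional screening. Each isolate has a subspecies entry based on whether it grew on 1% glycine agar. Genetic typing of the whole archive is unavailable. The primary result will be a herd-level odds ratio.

Subsp. *venerealis*, including biovar intermedius, can grow in up to 1.1% glycine, so the existing entries may count infected herds as negative and distort the odds ratio.

Before modeling, we will retest isolates under standardized conditions at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Presumptive *fetus* will require clear growth above 1.1%. Viable isolates falling short will count as presumptive *venerealis* and be referred for confirmation. Herd status will be rebuilt from these calls. Because the boundary is not well validated, we will first verify it on our agar using genetically typed controls.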